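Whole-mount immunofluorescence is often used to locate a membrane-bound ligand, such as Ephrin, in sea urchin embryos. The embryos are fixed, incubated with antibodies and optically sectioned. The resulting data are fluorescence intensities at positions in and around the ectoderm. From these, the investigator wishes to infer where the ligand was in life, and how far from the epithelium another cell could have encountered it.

Begin with what produces a bright pixel. Ligand must have been present, its membrane must have survived preparation, and antibody must have bound. Roughly, after subtracting background:

signal = ligand present × fraction retained × detection efficiency.

The image therefore reflects the living distribution only if retention is similar everywhere.

Ephrin occupies two compartments. Some is on cell bodies, but most of the signal is on cytonemes, actin-containing basal projections 0.1–0.2 µm wide and up to 15 µm long. Cold methanol and formaldehyde in seawater or ordinary buffer retain the bodies and lose the projections. It follows that the expected tissue stains, nothing appears amiss, and reach is underestimated by as much as a cytoneme's length.

No image processing can restore missing membrane, so the remedy must act during fixation. PEM buffer preserves the projections, probably by removing calcium and stabilizing the cytoskeleton while crosslinks form. The procedure follows from this.

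1. Make fresh 4% formaldehyde in PEM, consisting of 100 mM PIPES, 5 mM EGTA and 2 mM MgCl₂ at pH 6.8.
2. Concentrate live embryos and withdraw nearly all the seawater, whose roughly 10 mM calcium would exhaust the EGTA.
3. Add 20 or more volumes of fixative and let the embryos settle for 20 minutes at room temperature.
4. Wash gently with PBS, block and stain.
5. Take confocal sections of the ectoderm in profile, covering at least 15 µm of blastocoel. Measure from the basal surface, located by differential interference contrast.
6. Verify that ligand-positive threads contain actin. Ventral cytonemes should be negative for Ephrin.

The buffer and timing have worked in these embryos, whereas the amounts and temperature are borrowed from general practice. Test them first against seawater formaldehyde using phalloidin, since good overall shape does not demonstrate retention. The evidence is qualitative and covers one ligand in one species, and location alone does not prove that signaling requires cytonemes.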